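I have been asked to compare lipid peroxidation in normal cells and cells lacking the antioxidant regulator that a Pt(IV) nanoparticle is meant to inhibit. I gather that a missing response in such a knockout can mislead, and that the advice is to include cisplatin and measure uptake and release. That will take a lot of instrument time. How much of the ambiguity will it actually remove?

A peroxidation reading reflects both how much active drug a cell gets and how it responds. Deleting the regulator can change either, and the additions separate them to different degrees.

Cisplatin takes me part of the way. If it raises the knockout's signal, I know the assay has room and the cells can respond. Labs get different results on that, so I must run it beside vehicle and prodrug in my own pair. Yet the prodrug alone can still fail, as is known in Nrf2-knockout HepG2 cells, most likely through sluggish activation.

The exposure measurements are the deciding part. I will follow total platinum over time in each genotype, along with intact prodrug and liberated ligand by liquid chromatography–mass spectrometry. No glutathione value can replace these, since reduction may run through protein cysteines.

I cannot put a percentage on the gain. Comparable uptake and release would support target dependence. A shortfall would reveal unequal dosing while leaving the target's role open. I will request the instrument time and reserve cells for a repeat at matched active-drug exposure.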